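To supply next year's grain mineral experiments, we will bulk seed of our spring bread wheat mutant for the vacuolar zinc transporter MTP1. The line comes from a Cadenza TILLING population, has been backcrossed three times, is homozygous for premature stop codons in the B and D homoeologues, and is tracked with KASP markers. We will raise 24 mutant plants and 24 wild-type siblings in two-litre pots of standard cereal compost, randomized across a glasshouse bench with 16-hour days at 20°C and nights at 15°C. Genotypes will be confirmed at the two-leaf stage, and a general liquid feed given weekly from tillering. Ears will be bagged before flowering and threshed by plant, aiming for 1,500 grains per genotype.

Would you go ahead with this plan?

The yield target looks comfortable. You need only about 63 grains per plant, and Cadenza in a two-litre pot should give several times that, even if bagging reduces seed set. As a spring wheat, it needs no vernalization and should flower readily under these conditions.

My main question was where the zinc goes when vacuolar storage is impaired. It could remain in the cytosol and injure tissue, or move more freely to shoots and grain. However, ordinary compost and a general feed are unlikely to supply a toxic excess, and the A homoeologue, presumably intact, should retain some function. I cannot exclude a modest fertility penalty, but your margin should absorb it.

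Zinc and other reserves will also pass into the harvested seed, so the two stocks may start next year with different mineral contents. That would be part of the genotype's effect, given that the parents share compost, feed and a randomized bench. It could matter for a short seedling assay, but the zinc in one sown grain is small beside what a mature plant takes up, so it should have little bearing on the next grain harvest. Trace metal picked up during threshing is similarly unimportant in seed meant for sowing.

The alleles themselves have few routes astray. Wheat largely self-pollinates, bags exclude stray pollen, and homozygous parents confirmed by KASP should breed true. Threshing by plant keeps any mix-up traceable. Three backcrosses will leave some background mutations, which deserves remembering when you attribute a phenotype to MTP1, but wild-type siblings are the appropriate comparison and further crossing would delay a straightforward bulk.

Yes, I would go ahead with the plan as it stands.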